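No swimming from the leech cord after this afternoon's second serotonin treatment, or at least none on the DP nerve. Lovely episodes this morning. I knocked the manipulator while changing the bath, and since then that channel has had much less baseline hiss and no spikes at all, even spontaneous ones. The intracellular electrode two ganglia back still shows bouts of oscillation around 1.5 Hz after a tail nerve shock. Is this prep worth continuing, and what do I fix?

Yes, keep going. Evoked bouts at 1.5 Hz mean the cord is almost certainly still swimming, and you've lost the DP recording. The drop in hiss fits the nerve having slipped out of a suction electrode, or a broken tip, since either lowers the resistance to the bath.

1. Look at the tip under the microscope, taking care not to disturb your intracellular electrode. If the nerve is out, draw it back in snugly. Spontaneous spikes should return straight away.

2. If the tip is chipped or won't hold suction, check the tubing and replace the tip with one that fits the nerve. If you use hooks, reseat the nerve and redo the petroleum jelly insulation.

3. If it stays quiet, check that saline reaches the internal wire and the leads are seated, then try another DP nerve. Spikes there mean the first was damaged, so use the new one. Silence on both points to the electrode, cable or amplifier channel.

Then shock the tail nerve and look for DP bursts locked to the intracellular oscillation before adding more serotonin. Mark the interval since the knock as lost DP signal, so it isn't scored as a failure to swim.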